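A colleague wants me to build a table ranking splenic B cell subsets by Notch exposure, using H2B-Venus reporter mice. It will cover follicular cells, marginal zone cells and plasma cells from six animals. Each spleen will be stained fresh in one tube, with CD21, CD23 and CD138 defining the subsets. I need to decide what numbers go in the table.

Handling differences between subsets aren't a concern, since they share a tube.

What gives me pause is putting different cell states on a single scale of accumulated protein. The amount present reflects retention as well as production, and one summary value also hides any subgroups that differ in either.

Marginal zone cells include the brightest B cells, but about half sit below typical follicular cells while keeping the Notch target Hes1 high. An overall median would underrate their exposure, particularly in the half that seems closer to differentiating. Mostly dim plasma cells would look as though they had never been signaled.

Nor could I fix that by allowing for proliferation. In culture, more differentiated cells are more often Venus-low at the same division number, possibly through extra protein loss. I'll label the table as reporter fluorescence and inspect every histogram. Where there are two peaks, I'll gate at the valley and list the percentage dim and the bright peak's median separately. Beside those I'll put Hes1 and Dtx1 from sorted fractions, noting that other pathways also regulate them.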